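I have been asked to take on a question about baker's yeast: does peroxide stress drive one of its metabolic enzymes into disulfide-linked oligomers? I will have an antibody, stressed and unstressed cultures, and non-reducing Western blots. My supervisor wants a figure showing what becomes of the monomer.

I should reduce after separation if my stressed lanes lose total signal. In human melanocytes, MITF's band can disappear even though later reduction shows mostly monomer-sized protein. I don't know that yeast will match, but fading alone cannot prove oligomerization, and reducing my extract would erase the sizes.

I'll run thiol-blocked extract unreduced, steep the lane in 500 mM DTT, rerun it crosswise and blot. Monomer will occupy the diagonal, with released subunits beneath. Large oligomers could be recovered badly, so my figure will identify forms without assigning shares.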